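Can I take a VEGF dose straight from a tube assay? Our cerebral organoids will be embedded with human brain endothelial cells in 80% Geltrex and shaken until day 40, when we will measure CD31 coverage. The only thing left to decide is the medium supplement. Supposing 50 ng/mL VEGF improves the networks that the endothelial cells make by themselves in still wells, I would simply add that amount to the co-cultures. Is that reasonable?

The usual approach is to carry the best plate condition into the co-culture, and its flaw is that a still well has neither tissue nor shaking. That matters when you are choosing gel concentration. Endothelial cells by themselves network densely in 40% Geltrex and hardly join up in 80%, although organoids embedded with them in 80% develop surface networks. A plate therefore pushes you toward soft gel, and even 60% droplets break easily when collected and shaken.

Your gel, however, is already fixed at 80%, and you are asking the plate only about VEGF. That result carries over, since VEGF also increases endothelial coverage on organoids embedded with the cells. You can proceed as follows.

1. On day 8, prepare a cold suspension with 50,000 endothelial cells in 5 µL for each organoid. Keep the Geltrex on ice so that it stays liquid.
2. Mix each 5 µL of suspension with 20 µL of Geltrex, which gives a 25 µL droplet at 80%.
3. Place one organoid in each droplet and let the gel set at 37°C for 30 minutes.
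4. Collect the droplets gently into a mixture of one part endothelial medium and seven parts organoid medium. Add VEGF to a final concentration of 50 ng/mL, and include it at each feed.
5. Move the cultures to the shaker on day 11 and keep them at about 85 rpm. Expect the droplets to shrink during culture.
6. Fix on day 40, stain for CD31 and measure surface coverage. If you also cut sections, expect most of the internal endothelium to lie near the edges.

Some stem cell lines form networks without added cells, so include organoids in cell-free 80% gel and the same medium if you want to credit the coverage to your endothelial cells. For the supplement, go ahead with 50 ng/mL VEGF.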